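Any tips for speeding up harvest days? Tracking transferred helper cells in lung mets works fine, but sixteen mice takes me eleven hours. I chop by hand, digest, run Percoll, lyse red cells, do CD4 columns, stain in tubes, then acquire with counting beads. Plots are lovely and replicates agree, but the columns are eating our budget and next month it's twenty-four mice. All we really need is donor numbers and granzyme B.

Drop the CD4 columns first. They cost you cells as well as time and money, and may bias both readouts. In lung mets, many activated donors can be CD4-negative and richer in granzyme B, so selecting on CD4 can understate numbers and granzyme even when plots look lovely. Your donor marker can identify the cells without enrichment. Percoll can probably go too. I'd run the day like this:

1. The day before, label tubes, aliquot enzymes and prepare plate maps and compensation controls.
2. Chop briefly with scissors directly in the digest tube, or use a gentleMACS if you can borrow one. Keep your current enzymes and digest in staggered batches of eight, with groups mixed across batches.
3. Filter, lyse red cells once and resuspend every lung in the same volume.
4. Move a fixed fraction, perhaps 10% or up to about three million cells, into a 96-well V-bottom plate. With a multichannel, each wash takes one three-minute spin at 500 g.
5. Fc-block and stain for fixable viability, CD45, CD4, your donor marker and a myeloid dump, which helps exclude autofluorescent macrophages.
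6. Fix, wash and refrigerate in the dark. Permeabilise and stain for granzyme B the next morning, as it needs no restimulation.
7. Add beads after the final wash and use a plate loader with mixing if available. Take both readouts from all live donor singlets, then split by CD4. Scale the counts by the fraction stained.

Before the big day, split three or four digested lungs between the old and new methods, including the overnight hold, and compare donor counts, granzyme B and acquisition time. Your model may have few CD4-negative donors, so count them in the unenriched halves, confirming that they are TCRβ+ and lack CD8, CD19 and NK markers. If they're common, report your earlier results as CD4-positive donors only. Counts will probably rise because you lose fewer cells, so use one method throughout each experiment.

The trade-off is longer on the cytometer. Aim for at least a few hundred donor events per mouse. If that takes more than about five minutes a sample, or debris causes clogs, restore a single 35–40% Percoll spin and keep the pellet, which is quicker than layering a gradient.

If you can, borrow a colleague for the first two hours so that one of you dissects while the other starts the digests.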